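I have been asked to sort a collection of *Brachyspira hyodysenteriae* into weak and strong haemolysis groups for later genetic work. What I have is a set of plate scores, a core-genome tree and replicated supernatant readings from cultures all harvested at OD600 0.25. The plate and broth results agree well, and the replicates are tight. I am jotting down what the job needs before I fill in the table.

Every broth reading comes from the same low density. That makes the comparison fair at that point, but strains don't all develop activity in step. One can look weak on agar and at 0.25 and still draw level with the strong reference by 0.55. Tight replicates and agreeing plates can't rule that out, so my weak candidates need a later harvest.

First I'll use the tree to set priorities. Most known European weak isolates fall in one subclade, so candidates elsewhere go into the first batch, together with one from inside. The tree only sets the order. If I let it change labels, the genetic analysis would become circular and I might erase independent origins.

Next I'll take supernatants from independent cultures at OD600 0.25 and 0.55, allowing about 0.05 either way. Both harvests need their own matched strong reference and known weak control. Should our broth or photometer differ, I'll pick the two points from pilot growth curves.

I'll assay on washed sheep erythrocytes, with sterile broth as baseline and detergent as complete lysis. In absorbance terms, percentage lysis is 100 × (sample − broth)/(detergent − broth). Saturated readings mean diluting and measuring again.

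Then I'll make separate comparisons with the reference for each harvest, apply a multiple-testing correction, and set the differences against how much the controls vary. Being clearly lower at both earns a weak label. Drawing level means strong capacity, with a density-dependent flag. Candidates lacking the later measurement stay unresolved.

Little is known about how common this is or why it happens, and 0.55 is provisional, so I'll keep sampling if activity hasn't levelled off.

At handover, I'll explain that even one false weak label can hide an association. I'll ask for a repeat analysis without flagged isolates, and warn that variants shared by a single weak lineage may only reflect descent.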